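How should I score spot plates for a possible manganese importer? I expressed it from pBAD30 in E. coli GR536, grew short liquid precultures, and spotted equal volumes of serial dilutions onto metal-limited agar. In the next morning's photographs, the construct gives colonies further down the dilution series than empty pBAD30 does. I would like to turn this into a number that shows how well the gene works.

Most people would count colonies and divide by the empty-vector count. However, that denominator may be low for another reason. GR536 carries prophage ϕ80, and intact pBAD30 promotes lysis, raising phage titres roughly a thousandfold or more. Disrupting the cloning site reduces lysis, so a useless insert could leave more survivors to spot. A photograph cannot distinguish that from rescue.

1. Begin with the most important check. Spot your construct and empty vector beside plasmid-free GR536 and an unrelated-insert or cloning-site-deleted vector. Ideally, add an inactive mutant of your importer. Omit the plasmid's antibiotic for the plasmid-free host. If empty vector alone does badly, your effect is probably an artefact.

2. Follow the same strains in liquid, reading OD600 about every six minutes. Look for pauses or drops below about 0.25 on a linear axis. Hourly readings and logarithmic plots can hide them.

3. Repeat with ample metal. A collapse that persists argues against starvation.

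4. Centrifuge samples taken around the pause, and spot tenfold supernatant dilutions onto soft-agar lawns of a sensitive strain. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. An absence of plaques on a matched ΔfhuA lawn supports ϕ80, and sequencing can confirm the prophage. Count viable cells too, because high titres can accompany almost normal growth.

5. If the control fails, excise the host's FRT-flanked resistance cassettes with FLP recombinase, which also reduces lysis, and switch to an inactive-insert or cloning-site-deleted control. The prophage remains, so confirm that this control grows like the plasmid-free host without an early drop.

6. Repeat the spots with all plasmids in the same host, and calculate your ratio against the validated control. An advantage confined to metal-limited agar supports complementation. Demonstrating manganese import takes an uptake assay.

The mechanism is unknown and evidence on different inserts is thin, so check each new control. Phage titres cannot be used to correct your existing photographs.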